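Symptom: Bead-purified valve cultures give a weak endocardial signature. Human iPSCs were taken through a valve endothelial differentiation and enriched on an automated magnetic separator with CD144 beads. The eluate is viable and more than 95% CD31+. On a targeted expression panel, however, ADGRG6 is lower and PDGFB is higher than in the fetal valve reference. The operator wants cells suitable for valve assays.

This profile arises when CD144 beads capture vascular cells alongside endocardial cells and the panel averages them. Follow the beads with live fluorescence sorting, keeping CD144+ LEPR+ CLDN5− singlets and diverting CLDN5+ vascular cells. Selecting for NPR3 would lose valve endothelium, which lacks it. Use antibodies to extracellular epitopes, fluorescence-minus-one gates and a live vascular control to prove that CLDN5 staining works. The sort is only lightly validated, so rerun the panel on both fractions before scaling up. Expect endocardial enrichment, without separation of valve from chamber cells.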